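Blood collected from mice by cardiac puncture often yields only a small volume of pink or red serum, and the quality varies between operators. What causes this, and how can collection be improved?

The colour is haemolysis, and the likeliest cause is pulling too hard on the plunger. Strong suction ruptures red cells and collapses the heart against the needle, which explains both the poor yield and the differences between operators. Repeated probing, delay after death and squirting blood through the needle make it worse.

I would have everyone follow the same method:

- Collect under deep terminal anaesthesia, as your protocol allows, while the heart is still beating. Check that the pedal reflex is absent, and ensure death by an approved method afterwards. If you use CO2, collect immediately.
- Use a 23 to 25 gauge needle on a 1 mL syringe, loosening the plunger first. Let any alcohol on the skin dry.
- Enter just below the xiphoid, slightly to the animal's left, at about 20 to 30 degrees.
- Draw slowly, pausing for the heart to refill. If flow stops, release the suction and rotate or slightly withdraw the needle.
- Remove the needle safely and run the blood gently down the wall of a small serum separator tube.
- Allow 30 minutes at room temperature for clotting, spin at 2,000 g for 10 minutes, and remove the serum promptly.

A 25 g mouse should give roughly 0.6 to 1 mL of blood, with a third to a half recovered as serum.

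To locate the problem, have one person process everyone's samples at the next scheduled collection. If the differences persist, watch the draws, and if they disappear, standardise the tube handling. Anyone who keeps missing can open the chest and puncture the right ventricle under direct vision, or use the caudal vena cava. Plasma is another option if your assay accepts it, and usually gives a little more volume.

Record a colour score for each sample, since haemolysis raises LDH and AST and can lower measured insulin.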